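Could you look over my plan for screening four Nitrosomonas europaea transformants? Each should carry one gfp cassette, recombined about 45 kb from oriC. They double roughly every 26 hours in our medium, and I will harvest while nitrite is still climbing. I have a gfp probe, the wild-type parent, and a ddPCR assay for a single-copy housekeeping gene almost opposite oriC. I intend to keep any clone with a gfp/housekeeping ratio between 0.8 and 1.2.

Change the reference first, or you may reject correct clones. Replicating cells hold more origin DNA than terminus DNA. The excess depends on replication time divided by doubling time, and slow growers may also replicate slowly. One cassette could plausibly read 1.3–1.7 with your pair.

1. Design an assay for a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the vector.
2. Duplex it with gfp. Calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_gfp/λ_neighbor.
3. Harvest replicate wild-type cultures at the same growth stage and measure the native insertion site against the neighbor. Expect roughly 1.0–1.2, but let these controls set your acceptance range.
4. Measure neighbor/housekeeping in the parent and the clones. The size of the bias in slow growers is poorly documented, and this shows yours directly.

Keep clones that match the baseline, and confirm them by PCR across the whole locus. Test any that reproducibly exceed it for vector backbone and extra insertions.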